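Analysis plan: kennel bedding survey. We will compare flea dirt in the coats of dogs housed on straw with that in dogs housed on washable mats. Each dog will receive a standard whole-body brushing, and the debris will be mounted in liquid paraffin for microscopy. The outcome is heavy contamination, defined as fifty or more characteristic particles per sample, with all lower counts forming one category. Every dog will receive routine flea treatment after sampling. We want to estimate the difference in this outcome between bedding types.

Microscopy alone will be used to classify the samples. A reader unaware of bedding type will scan each coverslip completely in rows at ×40 total magnification, with moderate light and a lowered condenser, counting dark red, comma-shaped or round particles. We will report the proportion of heavily contaminated dogs in each group and the difference between them, with a confidence interval that allows for clustering by kennel.

We considered reserving half of each sample for a wet blotting paper test. That addition is valuable when any trace counts as positive, because a slide can easily miss one or two fragments that would leave visible halos on paper. Our outcome does not depend on such traces. A dog with two overlooked particles belongs in the same category as a dog with none, and its treatment is unaffected. Abundant dirt is readily seen on a slide, so samples will be mounted undivided.

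The lower category will be labelled "below the heavy contamination threshold", and no claim will be made that those dogs are free of fleas.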